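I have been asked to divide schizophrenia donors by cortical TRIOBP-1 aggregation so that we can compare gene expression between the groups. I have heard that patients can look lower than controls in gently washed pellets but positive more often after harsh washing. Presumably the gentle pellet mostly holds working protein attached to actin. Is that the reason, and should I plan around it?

It might be, but assemblies independent of actin would look identical, so I can't claim that mechanism. The reversal itself does occur in at least one set of human cortex samples, and that is enough to plan around. Grouping by the gentle pellet could mislabel donors and spoil every expression comparison. The harsh-wash band is the likelier aggregate. I'll pilot sucrose, high-salt DNase and 0.5% sarkosyl washes, verify that they clear actin while sparing aggregated DISC1, and group donors by blind calls of that band.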